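A control that acts in the same direction as a treatment makes the treatment look weak. Conditional gene deletion offers an example. Mice carry inserted DNA that should be harmless until an enzyme, Cre, removes the gene. In one Atf4 line, the insertion itself disrupts splicing, so controls with two copies already lack the protein and deletion appears to do nothing. Only comparison with unmodified animals exposes the defect. In general, preparing a control can produce the very change it was meant to exclude.

**Worked case**

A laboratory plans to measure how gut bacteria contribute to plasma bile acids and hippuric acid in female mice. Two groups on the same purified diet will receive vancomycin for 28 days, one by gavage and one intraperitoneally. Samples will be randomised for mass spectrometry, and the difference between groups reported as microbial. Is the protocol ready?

Its only baseline is itself a substantial intervention, so any change common to both groups will be invisible. Injection corresponds to the inserted DNA, and oral dosing to deletion. If injection already disturbs the bacteria, their contribution will be underestimated.

The protocol is not ready. In rats, repeated intraperitoneal vancomycin lowers secondary bile acids and hippuric acid, resembling oral treatment, although the drug leaves mainly through the kidneys. Delivery in bile is a possible explanation. In mice this is a suspicion, and unlike a damaged gene, it cannot be settled by inspecting a sequence.

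Add untreated mice and a vehicle group for each route. Sample on days 7, 14 and 28, and measure fecal drug and community composition in both dosed groups. If several secondary bile acids fall repeatedly after injection, do not subtract that group as a systemic baseline.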